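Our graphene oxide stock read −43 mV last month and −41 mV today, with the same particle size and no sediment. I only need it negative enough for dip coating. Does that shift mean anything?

No, a 2 mV shift is within normal measurement scatter, and your stock is fine for dip coating. Repeat zeta readings commonly differ by a few millivolts, and both values are comfortably beyond the roughly −30 mV usually taken to indicate a stable dispersion. The unchanged size and lack of sediment agree with that.

Use it as usual. If you dilute it, add salt or adjust the pH, check the actual dipping bath once, since acid and salts (especially calcium or magnesium) matter far more than a month of storage. Keep the stock capped, cool and dark, and rinse well between dips if you use a polycation, because carryover will flocculate it.

I would only investigate if readings drifted steadily towards −30 mV at the same pH and dilution, or if the size grew or clumps appeared.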